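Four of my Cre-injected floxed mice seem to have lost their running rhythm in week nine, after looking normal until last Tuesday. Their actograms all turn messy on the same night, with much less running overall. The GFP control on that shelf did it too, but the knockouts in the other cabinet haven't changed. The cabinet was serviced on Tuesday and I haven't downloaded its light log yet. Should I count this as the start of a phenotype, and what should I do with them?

No, don't count it yet. A same-night change that includes the GFP control points to the cabinet. My bet is that servicing left the lights on at night or reset the timer, since light suppresses running.

Download the log today, before it's overwritten, and check for darkness yourself, including door leaks and indicator LEDs. If lighting is fine, spin each wheel to check for drag and missed counts, then check temperature and fan vibration. Weigh the mice and check their water too.

Restore the original schedule, or move them to a verified cabinet, and allow about two weeks of stable entrainment before testing. Exclude the disturbed interval for everyone in that cabinet, keeping the earlier data. Suspect a phenotype only if the knockouts stay disrupted after the control recovers.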